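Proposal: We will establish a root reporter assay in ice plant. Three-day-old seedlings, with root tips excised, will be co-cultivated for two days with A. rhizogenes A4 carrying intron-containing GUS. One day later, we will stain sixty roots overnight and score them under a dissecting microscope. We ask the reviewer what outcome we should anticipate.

Review: Colour from adhering bacteria is the obvious concern, but they cannot splice the intron. I also paused over scoring the very organ that is cut, since wounding can promote transformation without determining its location. That misleads when the wounded organ responds poorly to the bacterium used, which is probably why A. tumefaciens EHA105 stains the cotyledons of such seedlings and leaves their roots blank.

This proposal uses A. rhizogenes A4, however, which gives staining in roots as well as cotyledons at this age. I would expect most roots to turn blue, although the exact rate is uncertain because the evidence rests on a reporter without an intron. Staining becomes much less frequent by a week after co-cultivation, and your harvest falls well before that. Collect and score the roots after one day, as proposed.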